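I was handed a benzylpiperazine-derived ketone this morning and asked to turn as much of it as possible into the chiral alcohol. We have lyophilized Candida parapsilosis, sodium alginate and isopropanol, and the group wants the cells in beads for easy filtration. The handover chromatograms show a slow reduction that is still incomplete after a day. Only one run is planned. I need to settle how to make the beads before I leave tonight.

Most people would reach for calcium chloride, assuming zinc would poison the yeast. With a ketone this slow, that habit could cost me a good deal of product. Fresh zinc beads can go substantially further, piperazine notwithstanding, perhaps because the reductase is itself a zinc enzyme. They wear out sooner on reuse, but I need them only once. I will cure mine in 2% w/v zinc chloride for 12 hours and wash them with Tris tomorrow. Since the evidence is slim, I will compare conversion and enantiomeric excess against matched calcium beads before committing everything.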